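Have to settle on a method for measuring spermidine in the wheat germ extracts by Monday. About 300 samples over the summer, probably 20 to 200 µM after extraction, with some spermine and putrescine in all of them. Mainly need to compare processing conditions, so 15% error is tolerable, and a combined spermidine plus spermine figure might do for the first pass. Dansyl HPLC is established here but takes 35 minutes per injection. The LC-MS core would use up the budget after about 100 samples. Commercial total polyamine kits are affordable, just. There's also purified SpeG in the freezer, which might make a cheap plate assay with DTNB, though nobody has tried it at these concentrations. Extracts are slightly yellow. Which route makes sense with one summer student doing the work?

I'd use the established dansyl HPLC method. Three hundred injections take 175 hours, or roughly 220 with standards and repeats. With an autosampler, two overnight batches of 20 samples a week would finish the job in about eight weeks. Your concentrations are comfortably measurable, the yellow colour is unlikely to matter after separation, and you get all three polyamines individually.

Have the student spend the first week on standards and spiked extracts, aiming for 85 to 115% recovery. Add an internal standard such as 1,7-diaminoheptane at extraction, keep the derivatives dark and cool, and run an aliquot of one pooled extract in every batch. Mix the processing conditions across batches so that drift cannot pass for a treatment effect.

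The other routes have narrower uses:

- SpeG with DTNB is worth a trial if injections are manual or HPLC time is scarce. Run to completion, it should give a combined spermidine and spermine figure, although spermine can be acetylated twice. A 20 µM extract diluted fivefold gives only about 0.03 absorbance in a plate, and wheat germ glutathione also reacts with DTNB. You would need neutralised extracts, excess acetyl-CoA and a no-enzyme blank for every sample. Polyamine appears to prime SpeG, which may otherwise be very slow at these concentrations, so preincubate with the extract, start with acetyl-CoA and check that your lowest standard reaches completion. Keeping spermidine in the enzyme dilutions may help, but the carryover needs its own blank and can swamp weak samples. Allow one week, and adopt the assay only if a dozen varied extracts agree with HPLC within 15%.
- Total polyamine kits generally count putrescine too, so they could hide a change in spermidine while taking most of your budget. They make sense only if HPLC shows putrescine to be minor or constant.
- LC-MS is best kept for confirming 10 to 15 key samples or resolving a suspect peak.

Before Monday, confirm that you can book two nights a week on the HPLC. If the schedule slips, run one pool per processing condition first, then the individual replicates for the conditions that look interesting.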